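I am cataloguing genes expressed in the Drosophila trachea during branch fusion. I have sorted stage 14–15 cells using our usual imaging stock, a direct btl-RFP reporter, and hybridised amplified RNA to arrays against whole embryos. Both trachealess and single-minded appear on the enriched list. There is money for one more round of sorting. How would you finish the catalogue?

The natural first move is to sort midline cells and subtract their profile, since single-minded marks that tissue. Save your money. This enhancer also lights up endoderm, lateral ectoderm and amnioserosa, whose transcripts would survive subtraction and be called tracheal. Your eye skips those cells while following branches, but a sorter accepts anything red enough.

Spend the effort on choosing the label. Take high-gain stacks through entire stage 14 and 15 embryos and note each RFP-positive tissue. Collect pilot samples through loose, medium and strict gates. For each, obtain qPCR ratios against whole embryos for trachealess, single-minded, markers of the remaining red tissues, and twist.

Read these together. Trachealess enrichment around twofold would be unsurprising, but cannot alone tell you purity. Residual twist points to carryover. If stray tissues keep pace with trachealess across gates, switch enhancers or require a second colour that coincides with RFP only in trachea, then repeat the pilot. How much gating contributes is unsettled, which is why you should vary it.

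Meanwhile, call your existing catalogue reporter-positive and verify entries by in situ hybridisation.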